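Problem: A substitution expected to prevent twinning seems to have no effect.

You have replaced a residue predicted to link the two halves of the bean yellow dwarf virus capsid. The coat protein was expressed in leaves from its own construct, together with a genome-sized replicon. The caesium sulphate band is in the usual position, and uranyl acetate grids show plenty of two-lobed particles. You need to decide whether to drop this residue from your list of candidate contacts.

Particles made with separately expressed coat protein and full-length DNA can be paired in two ways. Geminates are two fused shells, each missing a pentamer where they meet. Doubles are two distinct isometric shells, which a protein with no functional interface can still make abundantly. Totalling all pairs can therefore conceal a complete defect. The band cannot settle the matter, because its position mostly reports the protein-to-DNA ratio.

**Remedy**

1. Run wild type in the same system with the same replicon, which must express no coat protein. Virus from infected plants is a poor control because it is almost all geminate. Treat both samples alike, as doubles seem to split easily.

2. Sort the pairs by junction, which is the decisive step. Assign G only where a straight dividing line runs across the whole width. Assign D where two rounded outlines meet without that line. Keep separate counts of singles (I) and ambiguous objects. Establish the rules on wild type, then hide sample identities.

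3. Calculate G/(G + D + I) and G/(G + D). If none of n scored particles is geminate, quote 3/n as the approximate 95% upper limit.

4. Where junctions are indistinct, compare two-dimensional class averages with a known geminate structure. Pairs tend to lie flat in stain, so three-dimensional confirmation may require cryo-EM.

5. Use half-length DNA as a cross-check only if wild type makes geminates with it. A singles-only mutant then suggests a defect. Your protein is from a mastrevirus and may give no recoverable particles at all.

**Decision**

Keep the residue on your list if the mutant gives only doubles and singles while the control gives geminates. True geminates at control frequency mean that the substitution is tolerated. Record "paired particles" until you know. Evidence from mutants is sparse and the scoring scheme is unvalidated, so check agreement between independent scorers.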